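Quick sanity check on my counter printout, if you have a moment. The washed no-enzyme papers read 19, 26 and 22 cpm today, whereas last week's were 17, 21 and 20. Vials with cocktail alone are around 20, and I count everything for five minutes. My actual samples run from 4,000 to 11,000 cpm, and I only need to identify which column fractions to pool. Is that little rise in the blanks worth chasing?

No, go ahead and pool your fractions. Five minutes at 20 cpm gives about 100 counts, so each reading has a standard deviation of about 2 cpm from counting alone. Your averages of 22 and 19 cpm are within ordinary scatter, and both are close to cocktail alone. The difference is also less than 0.1% of your weakest sample, so it can't change which fractions you choose.

Subtract about 20 cpm if you like, and keep running the usual blanks. I'd only look at the washing if they climbed steadily over several runs or reached a few times background.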